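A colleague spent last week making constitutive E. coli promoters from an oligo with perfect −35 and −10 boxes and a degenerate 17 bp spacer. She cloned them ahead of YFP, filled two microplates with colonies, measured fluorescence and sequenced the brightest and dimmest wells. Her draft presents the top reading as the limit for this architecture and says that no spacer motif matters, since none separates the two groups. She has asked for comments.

Bright and dim clones have both survived cloning, and with promoters this close to optimal, most variants may not. A motif that permits survival by lowering transcription can therefore fill both groups and vanish from her comparison. Her upper limit could likewise be just what the cells tolerate.

The draft needs two more libraries: the same design with a poor spacing, such as 15 bp, and the degenerate stretch without promoter boxes. She should assemble all three in replicate, matching DNA input and competent cells, and calculate her library's yield as a fraction of each control's. She should also sequence a few dozen random clones per library. The promoterless set reveals synthesis bias, while chance predicts a frequency of 1/4^k for k specified bases at one position.

Missing colonies beyond replicate variation, or an excess of a motif such as the extended −10, would suggest selection. Her maximum would then be only a lower bound, and weakening translation need not restore the lost variants. How widely this happens is unknown, so if both comparisons match, her sample can be treated as representative.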